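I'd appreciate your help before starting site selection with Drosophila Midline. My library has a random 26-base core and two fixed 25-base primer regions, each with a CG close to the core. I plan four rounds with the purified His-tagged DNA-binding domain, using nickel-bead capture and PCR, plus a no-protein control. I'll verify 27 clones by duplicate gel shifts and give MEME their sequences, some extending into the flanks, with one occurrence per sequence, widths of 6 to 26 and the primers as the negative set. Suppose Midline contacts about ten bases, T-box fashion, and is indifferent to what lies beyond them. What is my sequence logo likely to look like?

Expect a compact logo of about eight to ten informative positions, resembling the T-box half-site AGGTGTGA or its reverse complement, with a strong GGTGT core and weaker edges.

Could the shared primer CG appear as an extra preference? It would have to lie at the same distance from the binding site in many clones. A ten-base site can occupy 17 positions in your core, in either orientation, and Midline has no reason to favour a particular spacing from bases it ignores. Aligning the sites therefore scatters the CGs, while your negative set further discourages primer-derived motifs. With 27 clones, any surrounding columns should show only small letters from sampling noise.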